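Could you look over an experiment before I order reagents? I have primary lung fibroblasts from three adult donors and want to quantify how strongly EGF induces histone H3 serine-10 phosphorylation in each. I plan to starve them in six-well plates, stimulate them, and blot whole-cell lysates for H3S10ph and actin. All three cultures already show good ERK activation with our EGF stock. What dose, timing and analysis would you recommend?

The most important change is to add an H3K9me2S10ph antibody as your primary readout. The EGF increase in starved fibroblasts appears on tails with dimethylated lysine 9, which many ordinary S10ph antibodies fail to recognize. You could wrongly classify all three donors as unresponsive.

1. Screen both antibodies against unmodified, K9me2, S10ph and K9me2S10ph peptide spots at 0.5 and 1 µg. The added antibody must detect only the double modification.
2. Starve for about 24 hours, then apply vehicle or 750 pM EGF for 30 minutes. Compare cell cycle profiles to exclude a mitotic difference.
3. Blot in parallel for the dual mark, conventional S10ph and total H3, using BSA blocking and linear exposures.
4. Normalize to actin, then to each donor's mean normalized vehicle value. Present the marks individually, and let pilot variation determine replication.
5. Check that two hours of pretreatment with 5 µM SB747651A, an MSK inhibitor, prevents the increase.

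The supporting evidence is narrow and other groups' findings are mixed, so verify the pattern with both probes in every donor.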